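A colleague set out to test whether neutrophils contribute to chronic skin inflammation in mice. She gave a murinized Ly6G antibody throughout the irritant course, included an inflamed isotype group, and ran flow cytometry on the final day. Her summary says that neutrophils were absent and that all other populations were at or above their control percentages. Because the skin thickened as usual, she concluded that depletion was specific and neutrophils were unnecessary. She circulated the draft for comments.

The words "at or above" deserve attention, because they treat an increase as a pass. Murinized anti-Ly6G can achieve complete depletion while monocytes accumulate in blood and inflamed skin. If those cells took over some inflammatory work, normal thickening could conceal a real neutrophil role.

Her percentages cannot settle this. Losing a fraction f of leukocytes scales the other shares by 1/(1−f), so removing half doubles the rest without adding a cell. I would request the following work.

First, she should retain a separate inflamed isotype group for every depleting antibody. Blood should be drawn before treatment, a day after each injection and immediately before the next, with skin collected at termination.

Second, she should identify cells without Ly6G, which the treatment blocks. Starting from live CD45+ CD11b+ events, she can take Ly6C-intermediate, Siglec-F-negative cells as neutrophils, also excluding CD115-positive cells in blood. CD115 marks blood monocytes, and high Ly6C marks those in skin.

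Third, she should report numbers per microliter and per fixed skin area as ratios to control, with confidence intervals. Neutrophils must stay down, and monocytes must show no material shift either way against control variability. A broad interval leaves that open, whereas demonstrated stability makes a second regimen unnecessary.

Most importantly, a monocyte rise means repeating the experiment before drawing conclusions. Rat 1A8 may avoid the rise, but she must verify this and the depletion, which can be poor in C57BL/6 mice or over long courses. Failing that, she could validate genetic neutropenia the same way.

A second null result with substantial skin neutrophil loss would support her claim. An effect confined to rat antibody would suggest compensation. Should the repeats show a shared effect, neutrophils are implicated, while one confined to murinized antibody stays ambiguous.

This concern rests on little evidence, and extra monocytes have not been shown to change thickening. Her own counts should determine the next step.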